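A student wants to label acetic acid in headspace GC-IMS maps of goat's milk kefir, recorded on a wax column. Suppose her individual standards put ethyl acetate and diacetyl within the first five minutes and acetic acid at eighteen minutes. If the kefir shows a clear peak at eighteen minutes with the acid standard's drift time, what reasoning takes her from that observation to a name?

A compound can produce ions only once it leaves the column. Imitation therefore requires similar retention, as on one 5%-phenyl setup where ethyl acetate and diacetyl mimic three acetic acid peaks while kefir's acid can escape detection. That behaviour varies between labs, even on the same phase, so each should check its own standards.

Hers show both aromas leaving the wax column long before the acid. Neither can contribute at eighteen minutes, and extra drift tube heating is unnecessary. She should match retention and drift time as usual and label the peak acetic acid.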